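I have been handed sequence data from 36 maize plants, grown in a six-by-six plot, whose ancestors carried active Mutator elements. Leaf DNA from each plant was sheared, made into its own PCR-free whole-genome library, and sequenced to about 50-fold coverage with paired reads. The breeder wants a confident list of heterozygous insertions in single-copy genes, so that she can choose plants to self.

Should I worry about losing a junction? That happens when PCR from the transposon end compounds efficiency differences between flanks, making counts incomparable and real sites one-ended. These libraries are PCR-free shotgun preparations, so that cause is absent. At this depth in unique sequence, both junctions should appear, and read fractions should roughly reflect dosage. I will use the standard filter: require both junctions with their nine-base duplication, and roughly balanced support for insertion and empty alleles. Sites well below that balance are suspect, and the selfed progeny will confirm inheritance.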